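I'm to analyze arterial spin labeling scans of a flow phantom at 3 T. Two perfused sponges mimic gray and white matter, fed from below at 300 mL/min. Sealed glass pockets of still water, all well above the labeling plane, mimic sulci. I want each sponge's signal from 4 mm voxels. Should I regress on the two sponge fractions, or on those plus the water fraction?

Two columns would fix the water's difference signal at zero, and a wrongly fixed term passes its error to the free ones. In a head, that matters: labeled water enters cerebrospinal fluid, and leaving the fluid out inflates gray matter by about 10% and choroid plexus by about 30%. There I'd include it by default.

But that bias requires label to reach the fluid. Nothing flows through glass, and these pockets lie outside the labeling plane. Their signal subtracts away between control and label, so zero is the correct value, and a third coefficient would only fit noise.

I'll take the two-column model. I'll resample both sponge fractions onto the perfusion grid, solve by least squares in 5×5 kernels, and report the two coefficients.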